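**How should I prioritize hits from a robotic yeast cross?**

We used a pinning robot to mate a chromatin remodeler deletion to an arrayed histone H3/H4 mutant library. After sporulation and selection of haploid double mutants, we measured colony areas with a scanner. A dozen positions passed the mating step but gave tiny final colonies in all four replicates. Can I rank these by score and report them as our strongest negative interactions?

Check the ploidy of those twelve source stocks, and reconstruct the alleles in a fresh haploid before calling them interactions. A library strain that has become diploid keeps its markers and passes the mating selection. It then forms a triploid with few viable spores, which a scanner can record as a tiny colony. All four replicates inherit that problem from one well.

Run the stocks on a flow cytometer with haploid and diploid DNA standards. Without a cytometer, cross each to wild type and dissect beside a known good cross. Suspect ploidy if spores die whatever their genotype.

Haploid stocks can still carry secondary mutations, and rebuilt mutants may be much healthier or sicker. So, unless a strain has already been validated this way, integrate its cassette, confirm by flanking PCR and sequencing, and cross in the second H3-H4 deletion and your remodeler deletion. Treat a wild-type cassette likewise. Compare single and double mutants from several independent, ploidy-checked isolates.

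Some hits may well survive. Rank those whose defect returns and segregates with the double-mutant genotype.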